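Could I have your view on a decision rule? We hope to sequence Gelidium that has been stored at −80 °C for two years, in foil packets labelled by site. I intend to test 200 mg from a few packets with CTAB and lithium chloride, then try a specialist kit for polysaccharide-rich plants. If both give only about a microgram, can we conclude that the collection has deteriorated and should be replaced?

Your two tests were picked on the same assumption, that the sample's bulkiest component is the obstacle. When methods share a mistaken premise, they can fail together on perfectly good material, and their agreement looks like confirmation. Effort spent removing the wrong thing may itself cost you a perishable target.

Both of yours are aimed at polysaccharide, and both can give about a microgram or less from sound agar-producing tissue. With CTAB the loss probably comes from extended handling and precipitation, which pay off mainly in phenolic-rich browns. You could throw away a usable collection.

So no, you would first need to try plain guanidine lysis and a silica column. In the few agar producers examined, this recovers upwards of roughly four times the CTAB yield, and integrity is generally better. Take a standard plant RNA column kit, and run triplicate 200 mg portions of stored powder beside freshly frozen Gelidium. Good tissue should give something like 10 µg, with a 28S/18S ratio of at least 1.0. Suspect the collection only if the fresh material passes and the stored material fails.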